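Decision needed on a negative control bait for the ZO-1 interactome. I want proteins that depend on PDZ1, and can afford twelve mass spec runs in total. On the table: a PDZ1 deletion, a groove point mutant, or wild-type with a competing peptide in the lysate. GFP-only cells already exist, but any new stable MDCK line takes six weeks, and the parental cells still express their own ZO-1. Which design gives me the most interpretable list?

Use the groove point mutant, which disturbs folding and domain spacing less than a deletion. Run four biological replicates each of wild-type, mutant and GFP-only. Call proteins PDZ1-dependent when they are enriched over GFP and depleted in the mutant, normalised to bait.

Make wild-type and mutant pools in parallel, sorted for matched, low expression. While waiting, confirm that the mutant loses binding to a claudin tail, then check junctional localisation.

Endogenous ZO-1 and ZO-2 can dimerise with your bait and bring ligands along, so expect partial losses and some misses. Use ZO-1 knockout cells if you can obtain them.

If you already have the wild-type line and cannot wait, use peptide competition against a control peptide, accepting that it may also block other PDZ domains.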